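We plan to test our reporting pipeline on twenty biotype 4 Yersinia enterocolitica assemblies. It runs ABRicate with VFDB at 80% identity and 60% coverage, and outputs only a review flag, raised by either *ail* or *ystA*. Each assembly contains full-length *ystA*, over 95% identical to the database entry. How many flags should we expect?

**Best answer:** A fixed matching rule can undercount a target that comes in several versions, much as staining for S100B misses those brain astrocytes that lack this marker. That may well happen to your *ail* calls. With this database and these cutoffs, the gene can go unreported in every Y. enterocolitica carrier, probably because it differs too much from the reference.

To change your output, though, a missed *ail* would have to be a genome's only route to a flag. All of yours have *ystA* comfortably above both thresholds, and either gene is enough. Expect twenty flags out of twenty, and run the test as planned.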